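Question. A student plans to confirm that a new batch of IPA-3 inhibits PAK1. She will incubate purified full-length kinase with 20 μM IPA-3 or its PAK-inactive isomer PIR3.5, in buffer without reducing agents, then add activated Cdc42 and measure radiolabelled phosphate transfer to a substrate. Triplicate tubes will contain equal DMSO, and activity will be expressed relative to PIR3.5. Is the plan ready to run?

Model answer. Reduction of IPA-3's disulfide bond is the usual worry, but this buffer contains no reductant.

The design does resemble those in which a supposedly neutral reference conceals an effect. Engineered malaria parasites, for example, can transport nutrients poorly even before a transport protein is switched off, possibly through incomplete expression, so switching it off seems harmless.

Such masking requires the reference to move the measured quantity. PIR3.5 does that in survival assays on HL-60 cells, where it can kill far more than IPA-3 and so needs validating in each line. Here there are no cells to poison, and no differences in uptake. The readout is the activity of purified PAK1, the very thing that the isomer does not inhibit.

She should proceed as planned, adding the compounds before Cdc42, taking the PIR3.5 mean as 100% and reporting the fall with IPA-3.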